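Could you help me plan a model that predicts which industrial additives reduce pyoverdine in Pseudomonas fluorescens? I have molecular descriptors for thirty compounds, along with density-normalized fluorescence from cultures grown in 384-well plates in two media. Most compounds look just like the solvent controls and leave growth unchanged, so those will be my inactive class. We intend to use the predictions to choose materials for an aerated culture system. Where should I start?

Most people would fit a classifier straight away, but your inactive labels need checking first. Wells may restrict oxygen and therefore control pyoverdine, hiding strong inhibitors in either medium. Your model would learn those mistakes.

Regrow the apparent negatives in flasks filled to one-tenth, at about 180 rpm, using the highest screened doses that preserve growth. Run matched plates, with three biological replicates and solvent controls per format. Compare treated-to-control ratios of normalized fluorescence, with confidence intervals, and label by vessel before training. Evidence across species is lacking, so let this check decide.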